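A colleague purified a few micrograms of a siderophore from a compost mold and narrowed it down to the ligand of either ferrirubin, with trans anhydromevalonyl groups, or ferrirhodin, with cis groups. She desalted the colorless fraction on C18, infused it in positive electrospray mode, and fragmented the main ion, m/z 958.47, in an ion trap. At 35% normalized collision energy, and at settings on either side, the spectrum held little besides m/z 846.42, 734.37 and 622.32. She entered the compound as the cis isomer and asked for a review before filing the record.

Fragmenting the sample as it came was the right choice. That approach fails when the siderophore carries iron, because the cis and trans complexes give similar spectra. Such a sample needs treatment with 8-hydroxyquinoline first. The protonated iron complex, however, would appear at m/z 1011.38. Her precursor is 52.91 Da lighter, so it is already the free ligand, and an iron removal step would only waste material.

The rest of the review follows her work in order.

1. Check the precursor. The ion at 958.47 matches [M+H]⁺ for both candidates, so she did not isolate a sodium or other metal adduct.

2. Check the activation. About 35% is a suitable starting energy in an ion trap, and her pattern persisted when she varied it.

3. Subtract each fragment from the precursor. The differences correspond to one, two and three anhydromevalonyl losses of 112.052 Da each. A sparse spectrum dominated by this series indicates cis geometry.

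4. Look for evidence of the alternative. The trans ligand expels an internal hydroxyornithine residue, 130.074 Da, while retaining all three acyl groups. It would give a strong peak at 828.399 in a richer spectrum, with 716.35 and weaker peaks at 759.39 and 629.31. Her spectrum lacks that pattern.

5. Keep any trace at 828 in proportion. The cis ligand can lose an acyl group plus water to give a minor ion at 828.410. A resolving power near 100,000 would help identify such a peak, but a weak signal at unit resolution would not overturn her reading.

The record can be filed as "desferrirhodin, cis geometry assigned by MS/MS." That wording is appropriate because the rule rests on few compounds and is untested for molecules with mixed geometry. An intermediate pattern would have called for standards, but her assignment stands without further sample treatment.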